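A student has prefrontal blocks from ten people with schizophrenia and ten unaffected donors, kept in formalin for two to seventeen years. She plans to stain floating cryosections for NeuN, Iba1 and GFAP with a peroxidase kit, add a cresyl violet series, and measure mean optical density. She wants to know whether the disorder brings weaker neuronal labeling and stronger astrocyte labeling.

Roughly, signal equals target abundance times detectability, and detectability depends on both reagent and fixation years. If detectability reaches zero, no adjustment recovers abundance. She should therefore choose by performance in old cortex, regardless of clonality: use NeuN antibody ab104224 at 1:5,000, usable to around twenty years, since ab177487 can fail from five.

Detectability still drifts downward for NeuN, Iba1 and Nissl, and sometimes upward for GFAP, mimicking her hypothesis. She should match durations or fit each stain as intensity = intercept + a × diagnosis + b × years. These trends are not universal, so she must pilot her oldest and newest blocks.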